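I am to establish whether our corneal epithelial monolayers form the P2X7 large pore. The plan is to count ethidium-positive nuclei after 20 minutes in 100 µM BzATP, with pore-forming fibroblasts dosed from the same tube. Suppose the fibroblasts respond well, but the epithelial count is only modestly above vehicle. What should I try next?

Spoiled agonist is the obvious worry, but the same tube would have worked on the fibroblasts.

Before trying to raise the count, I notice that it measures an easier feat than the one I want to claim. Systems that fail a demanding task often still manage an easy one. Some donors' B cells, for instance, fire an early signal normally when given IL-13, yet barely make the later response, because a shortened receptor supports the first and suppresses the second.

My early signal is the entry of a small dye. I could optimise it until it matched the fibroblasts and wrongly claim a large pore, since corneal monolayers can reach that match while shutting out larger dyes.

So my next run adds TO-PRO-3 wells beside the ethidium wells, for both cell types, with vehicle, agonist, and agonist plus selective antagonist. I'll image every few seconds for at least 20 minutes at 37°C and compare when uptake starts. If TO-PRO-3 enters only the fibroblasts, I'll try longer or stronger stimulation with both dyes, to distinguish slow entry from exclusion.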